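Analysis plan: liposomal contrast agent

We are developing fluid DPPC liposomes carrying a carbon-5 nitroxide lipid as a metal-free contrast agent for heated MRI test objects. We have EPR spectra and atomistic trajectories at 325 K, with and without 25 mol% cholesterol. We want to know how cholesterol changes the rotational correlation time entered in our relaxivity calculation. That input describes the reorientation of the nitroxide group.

Use the nitroxide's fitted correlation time at each composition, as usual. Trouble arises when a label stands in for unlabelled chains, since in simulated fluid DPPC cholesterol can slow the label about twofold while ordering the host with little change in time. Here the nitroxide is itself the object of interest, so any slowdown belongs in the calculation. No host analysis is needed. Because cholesterol's reported effects vary between laboratories, we will check our times by comparing spectra predicted from the trajectories with the recorded ones.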